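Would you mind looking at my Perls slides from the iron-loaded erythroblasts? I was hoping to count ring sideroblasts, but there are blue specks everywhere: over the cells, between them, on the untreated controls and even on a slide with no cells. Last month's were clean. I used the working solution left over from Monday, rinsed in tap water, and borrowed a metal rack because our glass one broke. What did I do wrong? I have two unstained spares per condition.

From your description, that is Prussian blue precipitate formed during staining, since it appears even on the cell-free slide. Monday's working solution is the likeliest culprit, because acidified ferrocyanide decomposes on standing. The metal rack comes next, as acid releases iron from it, followed by iron in the tap water.

Fix all three together. Mix equal volumes of 2% potassium ferrocyanide and 2% hydrochloric acid immediately before use. Use a clean plastic or acid-washed glass Coplin jar, plastic forceps and distilled water throughout. Stain methanol-fixed slides for 20 to 30 minutes at room temperature, or for last month's timing, then rinse well and counterstain with filtered nuclear fast red.

Before risking the spares, run a blank and an expendable iron-positive slide. If the blank still has specks, remake both stocks and try a new box of slides. Once it is clean and the positive works, stain one spare per condition and hold the other back.

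Don't count the speckled slides, because deposits over cells can pass for granules. On the new ones, score at least 100 erythroblasts per condition, blind and under oil, looking for five or more granules around at least a third of the nucleus.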